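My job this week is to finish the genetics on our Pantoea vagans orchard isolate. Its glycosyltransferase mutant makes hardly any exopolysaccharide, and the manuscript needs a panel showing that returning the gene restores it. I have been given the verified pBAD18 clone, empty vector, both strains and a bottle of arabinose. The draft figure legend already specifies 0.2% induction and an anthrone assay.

That legend is premature. Strong induction could suppress polysaccharide and disguise a correct clone, while promoter leak alone might restore it. I'll put each plasmid into both strains and assay with and without arabinose, omitting glucose and matching growth phase. I'll read the uninduced mutant first and count repeatable rescue as success. The induced wild type carrying the clone will tell me whether overexpression hurts: if it trails its vector control in yield or growth, I can't trust an induced negative. With so little precedent, I need both conditions.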